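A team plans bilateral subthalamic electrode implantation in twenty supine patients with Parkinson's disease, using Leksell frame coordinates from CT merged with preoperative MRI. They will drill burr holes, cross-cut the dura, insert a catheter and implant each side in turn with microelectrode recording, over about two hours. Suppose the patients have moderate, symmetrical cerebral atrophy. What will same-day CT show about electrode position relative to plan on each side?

A stereotactic frame guides an electrode to a point fixed relative to the skull. That point matches the intended anatomy only while the brain stays where it was during imaging. Once the dura and arachnoid are opened, cerebrospinal fluid can escape and air can replace it. In a supine patient, the air collects frontally and the brain sinks backwards.

Could this movement be large enough to matter? Atrophy provides more fluid to lose and more room to settle, and two hours allows ample time. The frontal cortex may move several millimetres. Deep structures move less, roughly a millimetre or two when air entry is substantial, but the subthalamic nucleus is only several millimetres across. Symmetrical atrophy does not make the sides equivalent, because the second is implanted after more fluid has been lost.

Same-day CT will therefore probably show frontal air in many patients, with leads displaced or bowed posteriorly, especially along their upper course. Tips should generally lie within roughly 1 to 2 mm of plan, with larger deviations and more recording-guided adjustments likely on the second side. That difference will not appear in every patient, and a tip at the planned coordinates may still be off-centre in a shifted nucleus.

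The team should keep dural openings small, seal the burr holes promptly and check the second target carefully by recording. Repeating CT after several weeks, once the air has resorbed, will establish final positions.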